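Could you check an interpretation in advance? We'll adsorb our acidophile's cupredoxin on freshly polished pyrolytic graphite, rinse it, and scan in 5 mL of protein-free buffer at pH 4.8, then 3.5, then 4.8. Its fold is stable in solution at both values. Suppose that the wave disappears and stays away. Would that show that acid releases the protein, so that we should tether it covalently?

Your signal counts working molecules, so it can't distinguish departure from inactivation in place. Nor does solution stability exclude the latter, since acid can permanently silence a protein on an electrode, probably through a surface-induced change of shape.

This cupredoxin loses its wave on graphite at pH 3.5 even when it cannot escape. You could spend weeks tethering protein that never left.

Repeat with a fresh film under a dialysis membrane, add salt to test for reversible electrostatic effects, and confirm the dissolved protein's circular dichroism and visible absorption at 3.5. Continued loss with normal spectra points to the surface, and surface infrared spectroscopy should reveal whether protein remains. Whichever attachment you then adopt, assume that acid may do lasting harm, and find its limit in small steps, checking each fresh film's recovery at 4.8 against a constant-pH control.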